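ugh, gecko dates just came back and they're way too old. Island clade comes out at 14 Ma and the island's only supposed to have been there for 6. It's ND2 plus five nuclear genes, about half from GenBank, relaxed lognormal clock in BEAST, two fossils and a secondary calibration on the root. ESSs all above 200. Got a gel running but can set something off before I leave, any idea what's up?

My bet is saturated ND2, which compresses deep branches and makes shallow nodes too old when the calibrations are deep. Before you leave, start a nuclear-only run and a prior-only run, plus one without the root calibration if your fossil priors have soft maxima.

1. If the nuclear-only age drops sharply, suspect ND2. Give it its own clock and partition by codon with gamma rates, or drop third positions.
2. If the prior alone gives about 14 Ma, or removing the root calibration shifts the age, revisit the priors. Check for stem fossils placed on crown nodes, and keep one sample per species under Yule or birth-death, since population samples can inflate shallow ages.
3. If an island tip is unusually long or misplaced in quick gene trees, suspect a misidentified GenBank sequence, misalignment or a nuclear copy of ND2. BLAST it, check the translation and remove it if bad.
4. If the age survives all that, it may be real. The lineages could have split on the mainland or an older, drowned island, with their relatives now extinct or unsampled. Add the closest relatives you can find, and don't force a 6 Ma cap.

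Do glance at the node first, though. If 14 Ma is the stem age, or the crown's 95% HPD reaches 6, there may be no conflict.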